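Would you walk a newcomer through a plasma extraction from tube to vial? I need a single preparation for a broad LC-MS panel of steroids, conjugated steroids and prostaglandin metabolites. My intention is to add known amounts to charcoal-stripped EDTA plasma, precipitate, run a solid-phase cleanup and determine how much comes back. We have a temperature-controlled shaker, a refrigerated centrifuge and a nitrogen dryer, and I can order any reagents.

The key choice comes before precipitation. People usually precipitate straight away or first add phosphoric acid to release bound analytes. With spiked, stripped plasma, the acid makes recovery worse, while a brief proteinase K digestion makes it better. Plan on the following sequence.

1. Combine 250 µL plasma with 10 µL internal standards at 50 ng/mL. Mix at 4 °C for 5 minutes.
2. Pipette in 5 µL proteinase K at 20 mg/mL and 5 µL of 0.25 M calcium chloride. Digest at 37 °C for 15 minutes, shaking at 2000 rpm. These are workable starting settings.
3. Precipitate with 125 µL of 0.1 M zinc sulfate and 250 µL cold methanol. Shake for 10 minutes at 1200 rpm and 4 °C.
4. Spin for 10 minutes at 3220 × g, also at 4 °C.
5. Transfer 375 µL supernatant into 225 µL water. This brings methanol down to about 25%, which matters because stronger solvent weakens retention of your polar targets.
6. Condition 10 mg HLB sorbent with 500 µL acetonitrile followed by 500 µL water, and apply the diluted sample.
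7. Wash with 500 µL water and then 500 µL of 5% acetonitrile.
8. Elute with 500 µL acetonitrile.
9. Evaporate under nitrogen at 45 °C and dissolve the residue in 100 µL methanol/water (2:3).

To calculate recovery, divide the peak area from plasma spiked before preparation by that from a blank extract spiked afterward. Allow for the fact that you carry forward only 375 µL of the roughly 645 µL mixture. Class averages of about three quarters or better are a reasonable expectation.

Do not substitute MTBE extraction or MAX sorbent, as both lose conjugates. Order proteinase K and HLB cartridges, leave phosphoric acid off the list, and digest every tube in your first batch.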